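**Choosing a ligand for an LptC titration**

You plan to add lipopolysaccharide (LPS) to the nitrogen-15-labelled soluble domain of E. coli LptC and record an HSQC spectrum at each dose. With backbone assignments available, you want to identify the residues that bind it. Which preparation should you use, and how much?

Most people reach for simpler, rough LPS, but it can show no binding, even in detergent. Use purified smooth LPS, which carries the O-antigen. At 0.8 mg/mL, laboratory-purified O157:H7 material gives small, mappable LptC shifts. Whether dispersal or chemistry explains this is unsettled, and smooth LPS still aggregates, so it need not supply more monomer.

Begin near 0.1 mg/mL, dividing peak intensities by their LPS-free values before adding more. Widespread loss, seen in some sugar- or membrane-binding proteins, locates only a domain, and lower doses may not restore shifts. If intensities hold, step up to 0.8 mg/mL and map.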